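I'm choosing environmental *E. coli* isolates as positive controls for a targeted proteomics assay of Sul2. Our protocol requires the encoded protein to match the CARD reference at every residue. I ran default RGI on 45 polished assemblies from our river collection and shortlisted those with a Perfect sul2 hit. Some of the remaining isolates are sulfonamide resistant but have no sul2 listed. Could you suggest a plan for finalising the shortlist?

Keep your shortlist as it is. RGI's bitscore cutoffs can hide slightly altered genes among the unreported Loose hits, so a carriage survey would need those hits examined and a second tool consulted. Your protocol, though, accepts only exact protein matches. These score Perfect and already appear by default, while any variant recovered from Loose would be ineligible. Choose controls from the Perfect hits, note the RGI and CARD versions, and confirm expression in your assay as usual. Label the remaining isolates "no exact Sul2 match detected".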